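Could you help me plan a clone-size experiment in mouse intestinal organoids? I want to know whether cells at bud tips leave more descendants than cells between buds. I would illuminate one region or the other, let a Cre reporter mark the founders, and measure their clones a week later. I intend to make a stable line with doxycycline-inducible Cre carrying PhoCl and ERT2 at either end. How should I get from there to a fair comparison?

Your comparison depends on light actually creating the founders, so settle that first. The cage you propose can turn red without recombining anything in stable, inducible HEK293T cells. If it did so in your organoids, you would have no light-marked clones to measure.

Make Cre-PhoCl-ERT2-ERT2, which works in intestinal organoids with low background. Use the whole Cre protein, leave its N-terminus unfused, and separate the ERT2 domains with seven flexible glycine and serine residues. Both anchors then leave after one break.

Some recombination still occurs in darkness, and those clones could start anywhere, blurring your regional comparison. Select weakly expressing cells before adding the reporter, then titrate doxycycline in the organoids. Reducing expression also reduces the number of founders you get from light.

As a working schedule, induce for about a day, replace the medium, and deliver three 30-second, 405 nm pulses at 0.5 mW/mm², four hours apart. Count clones in matched induced but unlit organoids too. Compare sizes at a dose where light-induced clones are plentiful enough and clearly outnumber that background.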